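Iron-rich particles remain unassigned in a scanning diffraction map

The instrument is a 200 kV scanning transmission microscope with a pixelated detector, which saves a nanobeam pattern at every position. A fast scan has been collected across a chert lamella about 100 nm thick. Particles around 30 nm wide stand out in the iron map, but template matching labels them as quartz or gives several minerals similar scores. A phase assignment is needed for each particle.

Even a narrow probe traverses the quartz over and under a buried particle. A digital mask removes the host's own reflections but misses beams scattered by both crystals, and these confuse the matching.

The remedy is to amorphize the host before mapping. At 200–300 kV, it succumbs earlier than greenalite or siderite. This is a working observation with no established dose, so verify it on a particle you can lose.

1. Save your calibration, quartz images, any valence spectra and an initial scan. You cannot undo the treatment.
2. Expose the particle and surrounding quartz with a defocused beam, raising the intensity gradually if necessary. Do not park a focused probe on it.
3. Inspect patterns at intervals, and stop once the host gives only a broad ring around 4 Å. Its double diffraction ends at the same time.
4. Rescan at the same tilt. Check that the particle's reflections have not shifted and that no new ones have appeared, then index.

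For greenalite, turn plates edge-on, treating any crystalline quartz this brings in. Choose a camera length that separates spots 0.43 nm⁻¹ apart, and assign the phase only when the superlattice of about 23 Å appears alongside the 7.2 Å basal reflection.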